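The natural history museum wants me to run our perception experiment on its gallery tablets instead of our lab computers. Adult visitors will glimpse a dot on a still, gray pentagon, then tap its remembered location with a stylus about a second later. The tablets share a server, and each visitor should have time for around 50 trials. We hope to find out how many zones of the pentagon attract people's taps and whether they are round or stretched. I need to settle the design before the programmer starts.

My first thought is to give everyone random dots and fit five attracting points, one per corner. But five would then be my own input, and points can't tell me whether a zone is stretched. On simple shapes, positions handed from person to person drift into graded clusters toward edges and vertices, and there are more of these than the classic prototypes allow. I need the whole density, so the server must support serial reproduction.

1. I'll have it create about 500 chains, each beginning at a uniformly random position in the pentagon.

2. A trial will show pentagon and dot for one second, followed by a one-second wait. The pentagon will return at a randomly shifted screen position, and the tap will be saved relative to the shape.

3. That tap becomes the dot for the chain's next visitor. This is the essential requirement for the programmer. Nobody serves twice in a chain, although one visitor can advance 50 different chains.

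4. I'll run about 20 iterations, or roughly 10,000 taps, which means about 200 visitors. I'll compare the late iterations to confirm that the distribution has stopped changing.

5. I'll smooth the final taps with a Gaussian kernel of 0.025 of image size, then record where each region lies, how strong it is and how elongated it is. Marking corners with a detector is no shortcut, as clusters can form even at illusory ones.

6. I'll match display settings across tablets and lock the timing. Low contrast or image noise alters the map, and a glimpse of 200 to 300 milliseconds simplifies it.

The museum will want a number. Any number I give depends on smoothing and sample size, and some peaks may come from pooling visitors, although chains within one person give similar, noisier maps. I'll hand over the map itself, with the kernel width and viewing conditions printed beside any count.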